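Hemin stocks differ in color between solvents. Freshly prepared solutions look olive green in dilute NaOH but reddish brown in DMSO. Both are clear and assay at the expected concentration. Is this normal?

Yes, that's normal. In dilute NaOH, hemin exchanges its chloride for hydroxide and forms dimers, which look olive green and have a broad Soret band near 385 nm. DMSO coordinates the iron and keeps hemin largely monomeric, giving a reddish brown solution with a sharper band near 404 nm. Both are ferric, and both stocks are fine to use.

Stick with one solvent within an experiment and match it in the vehicle control. Make the NaOH stock fresh each day, and keep the DMSO stock dark and dry in small aliquots at -20 °C.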